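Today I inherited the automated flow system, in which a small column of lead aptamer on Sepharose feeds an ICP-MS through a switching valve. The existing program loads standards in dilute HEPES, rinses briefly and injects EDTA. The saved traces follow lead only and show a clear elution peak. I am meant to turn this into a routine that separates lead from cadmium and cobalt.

An elution peak arises from any lead the column held, and in dilute HEPES that includes lead bound regardless of sequence. To suppress this background, I will condition, load and wash in 5 mM MgCl₂, pH 6.0, at 4 °C, starting with 5 mL of wash per 30 mg of sorbent. I will monitor all three metals throughout, then substitute a poly-T column. Cadmium and cobalt should leave early, and only the aptamer should give a large lead peak. These are cartridge conditions, so both checks must confirm that they transfer.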